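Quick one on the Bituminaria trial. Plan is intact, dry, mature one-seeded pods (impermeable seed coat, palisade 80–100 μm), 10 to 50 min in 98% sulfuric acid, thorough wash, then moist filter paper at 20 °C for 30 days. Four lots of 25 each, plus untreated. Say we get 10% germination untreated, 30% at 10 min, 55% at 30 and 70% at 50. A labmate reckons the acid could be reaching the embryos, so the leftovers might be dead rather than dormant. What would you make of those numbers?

Sulfuric acid scarifies from the outside in. With intact pods it has to char through the pod wall and then erode a dense palisade, and it is viscous and moves poorly into dry tissue. Seeds become able to take up water once that layer is breached at a few weak spots, generally before the embryo is exposed. Overtreatment shows up as germination peaking and then falling with longer soaks.

Yours would be climbing throughout, from 10% to 30%, 55% and 70%. If acid killing explained the leftovers, there should be more of them with longer exposure, yet they drop from 70% at 10 minutes to 30% at 50. A few thin-coated seeds could be injured, but that wouldn't change the ranking.

I'd read this as progressive release of physical dormancy, with 50 minutes the best time tested and most leftovers probably still hard. You'll see that at the final count, since hard seeds stay small and firm, while acid-killed ones swell and go soft. Use 50 minutes.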